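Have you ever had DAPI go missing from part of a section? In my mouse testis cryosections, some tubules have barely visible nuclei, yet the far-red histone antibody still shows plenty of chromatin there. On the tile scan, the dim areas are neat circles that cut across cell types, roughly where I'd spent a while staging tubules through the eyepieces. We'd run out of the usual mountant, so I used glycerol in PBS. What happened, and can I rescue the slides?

You almost certainly bleached the DAPI while staging, and the slides should be rescuable. Neat circles that ignore cell type match the objective's illuminated field, and glycerol in PBS has no antifade protection. The far-red dye absorbs little of that excitation light, so it survived and shows that the chromatin is still there. To confirm, compare a circle's diameter with your field of view, which is about 0.55 mm for a 40x objective with field number 22 eyepieces.

Try the rescue on your least valuable slide, after saving images of the antibody channels. Remove any sealant and soak the slide in PBS until the coverslip slides off unaided, since lifting it can tear the section. Wash three times for five minutes, restain with 1 µg/ml DAPI for ten minutes in the dark, and rinse. Remount in an antifade such as Vectashield or ProLong, letting the latter cure for about a day. If you're still out, use 90% glycerol with 0.5% n-propyl gallate and 20 mM Tris at pH 8. Meanwhile, keep the slides dark at 4°C.

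Watch out for UV photoconversion of DAPI, which glycerol encourages. It produces green and sometimes red emission that can pass for real nuclear staining, so distrust signal in those channels that follows the circles, even after remounting. For intensity measurements, use unexposed tubules or an adjacent section. Restained areas should be fine for staging and counting.

If the circles stay dim, heavy exposure may have damaged the DNA enough to impair staining. You can then outline nuclei from the histone channel, bearing in mind that it will miss late spermatids, which have replaced most of their histones with protamines.

Next time, find the tissue in transmitted light, take a quick, low-power DAPI tile scan, and stage the tubules on screen. When you do need the eyepieces, turn the lamp down and close the shutter between looks, then acquire your final images with far-red first and DAPI last.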